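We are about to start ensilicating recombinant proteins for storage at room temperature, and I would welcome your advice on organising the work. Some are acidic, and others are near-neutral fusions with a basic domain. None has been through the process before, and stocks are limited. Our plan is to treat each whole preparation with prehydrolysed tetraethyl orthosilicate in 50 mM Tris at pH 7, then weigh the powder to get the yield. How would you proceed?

Spend a few milligrams of each on choosing a buffer first. In Tris, an acidic protein can pass almost entirely through the collection filter, even with a basic domain attached. For one acidic antigen and its fusion, 50 mM glycine at pH 7.4 gives nearly complete capture. The reason is uncertain, and your proteins need their own check.

1. Set up two 1 mL reactions per buffer at 1 mg/mL, plus blanks without protein. Add the precursor at 1:50 and read the pH.
2. Wait an hour, spin at 14,500 × g, and wash with 200 µL of water.
3. Measure protein in both liquids against buffer-matched standards. Powder weight cannot replace this. Magnesium, for instance, can increase the solid while most protein stays dissolved.
4. Scale up the condition that loses least, at the same reaction pH. Verify retention on a 0.7 µm filter first, and assay the filtrate.
5. Dry for 24–48 hours, then check recovery, integrity and activity after release.

Keep Tris wherever it captures a protein that comes back intact, and move to glycine where it leaves much behind. If both fail, try 20 mM calcium chloride in Tris or a pH series.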